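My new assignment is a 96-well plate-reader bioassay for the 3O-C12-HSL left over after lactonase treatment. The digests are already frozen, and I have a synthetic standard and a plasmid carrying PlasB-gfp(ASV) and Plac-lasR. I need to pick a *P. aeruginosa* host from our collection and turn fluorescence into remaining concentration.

I will choose a ΔlasI host that keeps chromosomal lasR. Plac-lasR can provide no detectable activity, so a double mutant could make every digest look complete. Reports conflict, so I will check both hosts against solvent and 1 µM standard for six hours.

GFP(ASV) may have a half-life near six hours, rising slowly and fading later, so I will read initially uninduced cells for at least that long. Because 1 µM may not saturate, I will run log-spaced standards from 1 nM to at least 10 µM, confirm the plateau and add standards near the midpoint.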